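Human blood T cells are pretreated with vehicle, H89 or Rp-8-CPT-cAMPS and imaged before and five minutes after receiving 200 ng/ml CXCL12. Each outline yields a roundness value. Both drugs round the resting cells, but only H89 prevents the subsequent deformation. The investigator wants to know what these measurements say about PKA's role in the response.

Start with what each drug competes against. H89 competes with ATP, whereas the Rp compound competes with cAMP. In a simplified one-site model, fractional PKA activity is

A = C/[C + Ka × (1 + I/Ki)],

where C is cAMP concentration, Ka its half-activating concentration, I the antagonist concentration and Ki its inhibition constant. Setting A to half its uninhibited value gives

IC50 = Ki × (1 + C/Ka).

A fixed antagonist dose can therefore suffice at rest and fail when C rises. Gi coupling does not forbid such a rise: CXCL12 promptly increases cAMP in CEM cells, partly through calcium.

The practical consequence is to lower C by lowering the stimulus before invoking H89's other targets. Hold I constant, reduce CXCL12 to about 50–65 ng/ml, and confirm that vehicle-treated cells still deform. For each treatment, subtract stimulated from resting roundness. A smaller difference with antagonist supports PKA involvement, provided PKA activation precedes deformation and the anchoring disruptor Ht31 also inhibits.

This model is approximate, and its support comes mainly from one cell line. Check with cAMP and PKA biosensors, because the argument fails if stimulation leaves C unchanged.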